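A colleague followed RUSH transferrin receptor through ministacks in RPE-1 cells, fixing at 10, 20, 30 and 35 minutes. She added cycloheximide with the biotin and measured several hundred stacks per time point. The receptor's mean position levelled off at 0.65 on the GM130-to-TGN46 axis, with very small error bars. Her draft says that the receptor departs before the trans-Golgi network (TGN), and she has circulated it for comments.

Extend the chase to 60 minutes or more before making that claim, ending when the ER has cleared but the stacks remain measurable. Cycloheximide limits synthesis, yet receptor already in the ER continues to reach the Golgi. With 35% at the cis face and 65% in the TGN, she would get exactly her value. Tight error bars do nothing to remove that bias.

The repeat should include galactosyltransferase, to show whether the receptor first matches and then passes the trans-Golgi. Her existing images deserve another look too, since widened profiles would hint at mixed pools.

To resolve those pools, she should immunogold-label the 35-minute sample and report the share of particles in every cisterna and in the tubules and vesicles beyond, using over 15 GM130-oriented stacks. She should also immunoblot a soluble reporter bearing a furin site. Largely uncut protein in lysates and exclusively cut protein in the medium would support a TGN route, without proving it alone.

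Findings elsewhere are mixed, and most support comes from HeLa, so she must verify the route in RPE-1. The present data justify only cis-to-trans progression.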